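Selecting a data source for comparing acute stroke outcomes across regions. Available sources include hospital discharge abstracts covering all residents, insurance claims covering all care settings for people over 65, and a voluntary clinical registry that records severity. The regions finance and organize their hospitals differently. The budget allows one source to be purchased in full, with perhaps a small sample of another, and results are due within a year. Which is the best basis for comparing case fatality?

I'd buy the hospital discharge abstracts, provided they can be linked to death records, and compare deaths in any setting within 30 days of admission. They cover all ages and avoid the registry's self-selection of hospitals. Confirm before paying that linkage is available in every region and deliverable within about six months.

Without that linkage, choose the claims, checking that they carry complete death dates, and accept a result limited to people over 65, who account for most strokes. In-hospital mortality is a poor basis here, because regions that discharge early to rehabilitation or nursing care will look better simply by moving deaths elsewhere.

With either source, merge transfers into one episode, assign patients by residence, and analyze ischemic and hemorrhagic strokes separately. Adjust for age, sex and comorbidity, remembering that payment incentives affect how thoroughly comorbidities are coded. Ask for a year or two of earlier records to identify previous strokes, and report 7-day fatality as well.

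Ask whether each region bills emergency department deaths as admissions, since omitting them flatters its rates, especially at 7 days. This may matter little for stroke, so compare arrival-day shares of deaths. If recording differs, also report results with those deaths added to deaths and cases, or with all same-day stays excluded everywhere.

Spend the remainder on a registry sample from each region, linked if possible, to check diagnoses and see whether severity differences could explain any gap. The registry would be the best main source only if participation were nearly complete. Also compare stroke admission rates per head, since a region that admits more mild strokes will show lower fatality without giving better care.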